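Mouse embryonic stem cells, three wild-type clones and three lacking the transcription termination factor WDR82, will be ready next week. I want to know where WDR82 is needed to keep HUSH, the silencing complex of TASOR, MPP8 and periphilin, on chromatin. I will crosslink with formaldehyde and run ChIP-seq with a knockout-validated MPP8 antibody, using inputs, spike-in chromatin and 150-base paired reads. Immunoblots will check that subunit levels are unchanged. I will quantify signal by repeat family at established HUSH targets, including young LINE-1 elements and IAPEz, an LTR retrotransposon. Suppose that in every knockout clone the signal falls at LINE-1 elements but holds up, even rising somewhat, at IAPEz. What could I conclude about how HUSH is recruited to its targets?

A fall at LINE-1 alongside persistence at IAPEz suggests two routes of recruitment, but first I need to trust the contrast. Young repeats map ambiguously, yet the same sequences are being compared across genotypes, and paired reads pooled by family largely absorb that difficulty. Inputs cover copy number, while the spike-in prevents a loss at LINE-1 from masquerading as a gain elsewhere. I doubt the pattern would be a counting artifact.

The antibody reports MPP8, though, and MPP8 is more than a marker for HUSH. Its chromodomain binds H3K9me3, and it has partners outside the complex. IAPEz carries abundant H3K9me3, deposited through KRAB zinc finger proteins, KAP1 and SETDB1 largely independently of HUSH. If WDR82 loss releases MPP8 from LINE-1 while total protein stays constant, the free pool grows, and more should settle on whatever methylated sites remain. Formaldehyde can trap those contacts whether or not TASOR and periphilin are present. That alone would give steady or rising IAPEz signal, reproducibly in every clone. Knockout validation establishes which protein is pulled down, and immunoblots establish its abundance, but neither shows that the complex is assembled at that site.

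The deletion also reaches beyond termination, because WDR82 belongs to the SET1 H3K4 methyltransferase complexes. Altered transcription or reduced H3K9me3 at LINE-1 could therefore lower MPP8 indirectly. This would leave the dependence real but its mechanism open.

I would conclude that WDR82 is needed, directly or indirectly, for normal MPP8 occupancy at LINE-1 and is dispensable for bulk MPP8 occupancy at IAPEz. I would not infer that intact HUSH has a second, WDR82-independent recruitment route, since passive binding to H3K9me3 seems to me a serious risk, at least as plausible as that explanation. From the same chromatin, I would add TASOR ChIP and H3K9me3 ChIP. If TASOR falls at IAPEz while MPP8 tracks the mark, the retained signal is probably MPP8 outside HUSH. If TASOR stays too, WDR82-independent retention of the complex becomes credible.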